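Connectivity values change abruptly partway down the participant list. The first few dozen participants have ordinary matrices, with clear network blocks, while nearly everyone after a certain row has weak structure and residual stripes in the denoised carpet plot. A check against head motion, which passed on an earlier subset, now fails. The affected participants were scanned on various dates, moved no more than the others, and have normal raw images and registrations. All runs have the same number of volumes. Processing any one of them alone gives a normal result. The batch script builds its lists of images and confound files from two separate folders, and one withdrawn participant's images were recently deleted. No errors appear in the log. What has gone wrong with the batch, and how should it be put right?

Almost certainly the lists are paired by position. The withdrawn participant's confound file remains, so everyone after that row is denoised with their neighbour's confounds. Equal run lengths mean that no error is raised.

1. Print the paired filenames. The first mismatch should fall at the withdrawn ID. If it doesn't, check how each list is sorted.
2. Match files by participant, session and run from one participant list, and make the script stop on missing, duplicate or mismatched IDs. Removing the leftover file alone leaves the trap in place.
3. Clear cached outputs and rerun denoising, matrices and group analyses, checking that motion summaries and clinical data are also joined by ID.
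4. Confirm that a few batch results match those processed alone and that the motion check passes again.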